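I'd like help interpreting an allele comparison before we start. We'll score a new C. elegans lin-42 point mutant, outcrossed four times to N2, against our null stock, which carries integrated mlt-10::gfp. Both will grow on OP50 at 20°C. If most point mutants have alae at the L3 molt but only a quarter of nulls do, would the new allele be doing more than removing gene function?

One side of your comparison comes with recording equipment built in. Whatever lets us observe a living system may also push on it, and an uneven push creates a false difference. A pipette attached to one end of an inner-ear hair cell can make calcium seem to travel more slowly in that direction, probably by supplying a compound that binds it.

Here the uneven influence is mlt-10::gfp. It weakens your null's phenotype, so even an ordinary loss-of-function allele could look stronger than a null.

This reporter cuts precocious alae from virtually all lin-42 nulls to about a quarter, and scm::gfp nearly removes them, for reasons still unproven. Your supposed result would need no unusual allele. Cross the array out and compare both unmarked mutants by DIC, with matched feeding and staging. Record partial and complete alae separately, since alleles can differ mainly in completeness. Aim for about 100 scored animals each, plating over 400 nulls because most arrest young.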